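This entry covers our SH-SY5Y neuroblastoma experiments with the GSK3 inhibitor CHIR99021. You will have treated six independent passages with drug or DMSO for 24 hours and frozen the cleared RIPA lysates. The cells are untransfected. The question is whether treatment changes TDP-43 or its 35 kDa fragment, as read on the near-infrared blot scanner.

1. Use Abcam ab57105. Proteintech 10782-2-AP looks suitable because its immunogen overlaps the fragment, but it can reveal only full-length protein at basal levels. GSK3 inhibition can remove over half the fragment with little full-length change, so you could wrongly report no effect.
2. Try both antibodies on spare DMSO lysate. The preference comes from one laboratory, results elsewhere are mixed, and lots vary. Require a fragment band that would stay measurable after losing over half its intensity.
3. Run a 4–12% gel to separate the species and wet-transfer to PVDF. Apply ab57105 at 1:1,000 overnight at 4°C, then near-infrared anti-mouse secondary.
4. Scan at low and high intensity, because the bands differ greatly in brightness. Measure each unsaturated, subtract local background and check for 43 kDa spillover.
5. Report full-length/loading control, fragment/loading control and fragment/full-length relative to DMSO. Matching fragment trends argue against a normalisation artefact.
6. Verify the band by TDP-43 knockdown if possible. Describe any decline as less soluble fragment, since clearance or aggregation could mimic reduced cleavage.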